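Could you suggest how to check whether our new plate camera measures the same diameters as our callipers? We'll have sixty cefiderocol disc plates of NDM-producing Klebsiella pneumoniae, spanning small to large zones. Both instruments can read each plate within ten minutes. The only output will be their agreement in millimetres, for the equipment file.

Zones changing between readings would be the obvious concern, but ten minutes is too short to matter.

Your plates do involve a proxy that can shift with its medium, which misleads when borderline samples are sorted by a cutoff. Cefiderocol discs can falsely call these organisms resistant, probably partly through iron-dependent uptake, so reporting resistance requires iron-depleted microdilution even below the area of technical uncertainty.

But you assign no categories. A misleadingly small zone is the same circle for both instruments, so it cannot change whether they agree. Do an ordinary paired comparison: read each plate both ways, blind to the other value, plot the differences against the means, and judge the bias and limits of agreement against a tolerance set beforehand.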